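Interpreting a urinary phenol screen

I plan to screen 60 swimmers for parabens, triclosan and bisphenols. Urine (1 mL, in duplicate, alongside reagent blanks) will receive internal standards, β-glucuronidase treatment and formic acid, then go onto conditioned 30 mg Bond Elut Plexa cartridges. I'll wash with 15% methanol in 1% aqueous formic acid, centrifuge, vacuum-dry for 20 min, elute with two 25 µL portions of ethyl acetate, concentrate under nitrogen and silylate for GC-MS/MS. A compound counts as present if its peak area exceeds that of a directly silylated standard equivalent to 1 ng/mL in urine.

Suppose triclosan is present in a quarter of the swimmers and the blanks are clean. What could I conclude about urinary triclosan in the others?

Elution with two 25 µL portions suits microextraction beds containing a few milligrams of sorbent. It relies on the solvent volume being several times what the bed holds. A 30 mg porous polymer bed lacks that property, since its pores, interstices and frits hold roughly 50–100 µL. Once dried, it could absorb most or all of the ethyl acetate. Triclosan, being hydrophobic and strongly retained, would largely remain in the cartridge.

That loss matters because the cutoff comes from a standard that bypasses extraction. At an illustrative 10% recovery, the effective threshold becomes 10 ng/mL, and it would vary between cartridges. Internal standards cannot compensate when the decision uses raw peak area, while clean blanks address only contamination. Matrix enhancement in the GC inlet is unlikely to offset such a loss reliably.

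The other swimmers therefore cannot be classed as below 1 ng/mL, and some could be well above it. The positive quarter is probably an underestimate. Comparing internal standard areas with those of an unextracted standard would reveal the loss. The screen should use roughly 0.5–1 mL of eluent, analyte-to-internal-standard ratios against extracted calibrators, and urine spiked at 1 ng/mL to verify the cutoff.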